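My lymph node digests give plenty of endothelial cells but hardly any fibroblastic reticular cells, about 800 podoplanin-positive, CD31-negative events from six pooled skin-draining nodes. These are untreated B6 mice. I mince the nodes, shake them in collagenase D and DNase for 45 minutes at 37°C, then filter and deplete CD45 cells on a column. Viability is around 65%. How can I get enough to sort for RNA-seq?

Your FRCs are most likely still in undigested fragments on the filter. They cling to the reticular matrix, and a single collagenase D incubation often releases them poorly. I'd switch to sequential digestion with fresh 0.8 mg/ml Dispase II, 0.2 mg/ml collagenase P and 0.1 mg/ml DNase I in RPMI.

Trim the fat, pierce the capsules rather than mincing, and incubate in 2 ml at 37°C for 20 minutes, inverting every five. Pipette gently with a wide-bore tip, let the fragments settle, and move the supernatant into cold PBS with 2% FCS and 5 mM EDTA. Add fresh enzyme and repeat every ten minutes until nothing visible remains, usually within an hour. Removing freed cells promptly and skipping the shaker should also improve viability, ideally to around 90%. Filter at 100 µm and spin at 300 g for five minutes.

The next suspect is the column, which can trap large FRCs and those stuck to lymphocytes. On one practice prep, count FRCs with beads before depletion, in the flow-through and in the retained fraction. Few at the start points to digestion, whereas a big drop afterward implicates the column. In that case, load a more dilute suspension with EDTA, or skip depletion and accept a longer sort.

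Check your staining on the same run. Bright podoplanin on lymphatic endothelium shows that the antibody works, and the scatter gate needs to be generous because a lymphocyte gate excludes many FRCs.

A good digest should give several thousand or more FRCs from six nodes, and 1,000 to 5,000 sorted cells is enough for a low-input kit such as SMART-Seq. If you're still short, pool skin-draining nodes from two or three mice per replicate, leaving out mesenteric nodes because their stroma differs. Sort through a 100 µm nozzle straight into lysis buffer, and keep digestion times matched across samples, since time at 37°C induces stress genes.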